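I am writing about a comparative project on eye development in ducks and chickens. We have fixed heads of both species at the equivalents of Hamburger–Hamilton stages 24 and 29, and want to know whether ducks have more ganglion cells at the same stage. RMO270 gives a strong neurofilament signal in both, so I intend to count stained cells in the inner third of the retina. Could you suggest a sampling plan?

The antibody will matter more than the sampling. In chick, neurofilament-M and the RA4 antigen are switched on temporarily in every neuronal lineage of the retina. Your inner third will contain migrating amacrine and horizontal precursors that resemble ganglion cells, so a species difference could merely reflect the pace of neurogenesis.

First, cut 10 µm sections at corresponding central positions, within 50–600 µm of the optic nerve head.

Next, label Islet1 and Prox1, counterstain with DAPI, and collect thin optical sections. Score Islet1-expressing nuclei that lack Prox1 at all depths.

At stage 29, which falls on chick day 6, add choline acetyltransferase and reject positive cells. The first cholinergic amacrine cells share the profile you are scoring. Include this stain at both duck stages, as their timing may differ.

Finally, validate the panel in duck, because its basis is mostly descriptive colocalization in chick. Look for separation of Islet1 from AP2α, broad agreement with Hu C/D at stage 29, and a species comparison that points the same way with Brn3a.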